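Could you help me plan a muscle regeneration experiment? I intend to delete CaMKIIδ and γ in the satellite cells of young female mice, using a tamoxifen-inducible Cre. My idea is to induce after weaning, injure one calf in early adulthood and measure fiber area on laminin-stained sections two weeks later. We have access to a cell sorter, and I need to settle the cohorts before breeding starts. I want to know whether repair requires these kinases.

Find out first whether the protein will be gone when you injure. CaMKII can remain in quiescent satellite cells three months after tamoxifen. Your single injury might therefore underestimate its role, unless division dilutes it before the cells need it.

Breed a validation cohort, induce it, injure one leg and allow regeneration. Sort satellite cells separately from the injured and untouched legs of each knockout, and from controls. Measure recombination and protein straight away, since culture could lower the signal by itself. A lingering band might represent durable protein, cells that escaped deletion or contaminants, so fix poor recombination or purity before interpreting it.

If well-recombined cells retain CaMKII and lose it only after regeneration, start by piloting two injuries against one:

1. Beginning at four weeks of age, give intraperitoneal tamoxifen for six consecutive days, then weekly until twelve weeks of age.
2. At twelve weeks, inject 10 µM cardiotoxin into the gastrocnemius, placing 3 µl at each of ten sites.
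3. Let the muscle regenerate for eight weeks.
4. In a separate cohort, blot satellite cells from the repaired muscle to confirm protein loss. Measure fiber size and count Pax7-positive cells to catch any deficit left by that repair.
5. Reinjure the same muscle in the remaining animals, and measure fiber cross-sectional area after 14 days.

Treat Cre-negative floxed littermates and Cre-only mice identically. Size the groups to detect fibers roughly 10–15% smaller than those of the littermates. Fusion will have carried knockout nuclei into fibers by then, so a deficit cannot be assigned specifically to satellite cells.

Let the sorted cells decide. Keep one injury if the untouched leg's cells already lack CaMKII and you do not need depletion in fibers. If the protein falls only after repair, run the two-injury pilot.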